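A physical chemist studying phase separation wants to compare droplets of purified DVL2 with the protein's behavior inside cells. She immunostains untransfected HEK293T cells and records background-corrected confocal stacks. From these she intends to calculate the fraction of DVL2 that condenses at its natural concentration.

Ordinarily one divides punctate intensity P by total intensity T, but this counts aggregation as condensation. Resident adenoviral E1B-55k traps endogenous DVL2, AXIN1, APC and tankyrase, usually in one 1–4 µm perinuclear body.

If that contributes A and other foci contribute F, then P = A + F. The candidate condensed fraction is therefore (P − A)/T.

Because visibility differs across laboratories and location is inconclusive, measure A as punctate DVL2 overlapping a filled 3D mask of co-stained E1B-55k. Report A/T separately. Subtraction cannot release trapped protein, so confirm by E1B-55k knockdown and in cells lacking it.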